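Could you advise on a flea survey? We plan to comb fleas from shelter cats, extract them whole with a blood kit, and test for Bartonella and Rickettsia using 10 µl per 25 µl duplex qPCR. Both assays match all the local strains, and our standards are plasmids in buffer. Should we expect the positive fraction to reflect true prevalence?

Most people would worry about primer mismatches, but your assays cover the local strains. I'm more concerned by so much extract entering a reaction calibrated in buffer. Samples bring substances that can hamper detection, which standards never encounter. Kit-purified DNA from cat faeces, for instance, can inhibit PCR enough to mask parasites. If flea extracts do likewise, your estimate will be low.

For fleas that is only a suspicion. In Ixodes ticks taken from hosts, even flat ones, some extracts lose one or both targets entirely while others amplify on time, though laboratories' findings vary.

Start with duplicate 2 µl wells. Spike both targets into 40–50 negative flea extracts, and compare 2, 5 and 10 µl with a spike-only control. Count missing curves for each target as well as checking Cq, and use a volume at which none goes missing.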